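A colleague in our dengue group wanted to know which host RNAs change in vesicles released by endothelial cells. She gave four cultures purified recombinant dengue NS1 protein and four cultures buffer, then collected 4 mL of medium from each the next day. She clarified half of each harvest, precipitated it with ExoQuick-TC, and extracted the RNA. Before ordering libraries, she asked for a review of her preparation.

These cells received a purified protein, so none of the cultures is making virions. That settles whether ordinary precipitation is suitable.

Trouble arises when medium comes from a productive flavivirus infection. Polymer then brings down virus with the vesicles, adding genomes and possibly virion-associated host RNA to one side of the comparison. For scarce samples of that kind, one adds RNase A to clarified medium, heats it at 56°C for an hour, and spins before precipitating. The more fragile virions open and their RNA is digested. Here that treatment would have no virions to remove, and it could cost some vesicle cargo. Her preparation is appropriate, and she should finish the work as follows.

1. Keep the RNA already extracted. If more is needed, clear the remaining medium of cells and debris with the same spin as before.
2. Mix the supernatant with ExoQuick-TC, then chill and pellet it according to the manufacturer's instructions. Use equal starting volumes and handle both groups together.
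3. Draw off the liquid thoroughly, reserve a little material for characterisation, and lyse the rest in a denaturing extraction reagent.
4. Examine the reserved material for intact vesicles by electron microscopy, and blot for CD9, CD63 and Hsp70.
5. Check RNA yield and size distribution with an assay suited to low inputs, then prepare all eight libraries in one batch.
6. Compare NS1 with buffer, treating each culture as a replicate and correcting for multiple testing.

Her report should describe the material as a mixed extracellular vesicle preparation, since precipitation does not yield pure exosomes and can also collect RNA bound to proteins outside vesicles. With that wording, she can go ahead and order the libraries.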